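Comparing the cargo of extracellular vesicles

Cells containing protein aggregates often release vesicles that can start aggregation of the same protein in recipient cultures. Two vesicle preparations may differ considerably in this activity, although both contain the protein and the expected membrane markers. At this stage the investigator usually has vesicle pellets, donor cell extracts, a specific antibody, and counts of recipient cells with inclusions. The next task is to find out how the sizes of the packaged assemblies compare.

Stabilize the assemblies with glutaraldehyde before they meet detergent. This order matters because SDD-AGE, the familiar agarose method, retains only SDS-resistant structures and gives little resolution among small oligomers. Filter traps further favor large aggregates. Neither can establish that two cargoes are alike.

Suspend unlysed vesicles in PBS, since amine buffers such as Tris compete for the reagent. Adjust them to equal target protein, as equal total protein can conceal severalfold differences. To 10 µL, add 5 µL of freshly diluted 0.015% glutaraldehyde, for a final 0.005%. Hold at 37°C for 15 minutes, then stop the reaction with 1 µL of 1 M Tris-HCl, pH 8. Denature in SDS sample buffer, resolve on a 4–12% Bis-Tris gel, wet-transfer to PVDF, and immunoblot. Do not trim the gel top, where large multimers collect.

Dividing a band's apparent mass by that of the monomer gives its approximate subunit number. Express monomer, discrete oligomers, and larger species as fractions of each lane, using several independent preparations.

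Always process vesicles and lysate from cells containing only the soluble protein. Such vesicles can yield a diffuse smear that their lysate lacks, perhaps because the cargo is crowded. A lysate control alone would let this background pass for aggregation. For a new protein, choose a glutaraldehyde concentration that reveals oligomers but leaves the soluble lysate monomeric.

Check loading and a vesicle marker in untreated aliquots. Sonicate another aliquot before cross-linking, as surviving bands are less likely to reflect confinement. Cross-link 10 µg of each donor lysate too, remembering that similar lysates do not imply similar vesicles. Reserve SDD-AGE for SDS resistance and long polymers.

The resulting sizes are relative. Partial reaction underestimates them, bound partners shift bands, and large polymers remain unseparated. Support for the approach is limited and qualitative, so count particles before crediting any size class with greater activity.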